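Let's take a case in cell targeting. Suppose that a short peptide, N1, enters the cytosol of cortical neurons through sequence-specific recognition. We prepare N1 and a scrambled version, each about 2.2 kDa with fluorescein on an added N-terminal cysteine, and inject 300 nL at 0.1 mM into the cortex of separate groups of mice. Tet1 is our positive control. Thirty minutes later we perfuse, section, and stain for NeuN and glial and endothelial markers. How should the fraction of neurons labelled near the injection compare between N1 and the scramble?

A scrambled peptide keeps the composition, mass and net charge of the original while losing the order of its residues. If entry depends on recognition of that order, scrambling should remove the route into neurons. Our injection delivers 30 pmol of either peptide, and perfusion and washing then leave us looking mainly at material that cells have bound or taken up.

We might wonder about the fluorescein, which makes up roughly a fifth of each molecule's mass. Could it be responsible for entry? Both peptides carry the same dye in the same position, so any general effect on stickiness or permeability is shared. Conjugated fluorescein is also negatively charged at tissue pH and crosses membranes poorly, making it an unlikely carrier. To erase the difference, it would have to block recognition, and with the dye on an added terminal residue we have no particular reason to expect that.

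We therefore expect a clearly higher fraction of NeuN-positive cells to be labelled with N1 than with the scramble, counting at matched distances from the injection. N1 should give fluorescence within neuronal cell bodies, with comparatively little in glia or endothelium if its recognition partner is neuronal. The scramble should give weak background and perhaps a few damaged cells along the needle track. Tet1 shows that we can deliver and detect a neuron-binding peptide, and the excess of N1 over scramble measures the contribution of sequence.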